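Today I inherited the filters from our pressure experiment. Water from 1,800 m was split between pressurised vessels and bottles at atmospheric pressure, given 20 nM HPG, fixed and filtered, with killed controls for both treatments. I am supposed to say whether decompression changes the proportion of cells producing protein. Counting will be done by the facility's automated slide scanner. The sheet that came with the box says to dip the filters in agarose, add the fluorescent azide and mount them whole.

Deep-sea cells carry so little label that the count depends on contrast, and that holds for a scanner as much as for my eyes. If one treatment merely dims cells, poor contrast could make them seem switched off.

So I will depart from the sheet. Agarose first would roughly double my background, and regular azide would cost me about half my positives. I will click bare wedges in 300 µl of fresh copper mix with 5–10 µM Alexa Fluor 488 picolyl azide, for half an hour in the dark at room temperature, then wash three times and dry. Any embedding can wait until afterwards.

I also want the scanner looking at glass, where background is about two-thirds lower. I will dry the wedges face down on 3% gelatine, peel them off and check recovery in both treatments.

I need exposure locked, at least 800 DAPI cells per replicate, coincident signals and under 2% positives among killed cells. The expected gains are thinly documented, so I will compare spare wedges on this instrument first.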